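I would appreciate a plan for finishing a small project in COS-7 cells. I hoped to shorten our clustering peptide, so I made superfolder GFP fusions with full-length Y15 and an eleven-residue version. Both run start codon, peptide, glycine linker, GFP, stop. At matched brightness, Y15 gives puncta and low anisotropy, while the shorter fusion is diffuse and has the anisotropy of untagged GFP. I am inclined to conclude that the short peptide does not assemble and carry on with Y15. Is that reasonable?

Yes, it is. A diffuse fusion can mislead when the tag forms the extreme C-terminus, where even Y15 may assemble weakly, or when a monomeric cargo forms clusters too small to see. Both of your peptides lead the protein, and the same cargo already makes puncta with Y15. Unchanged anisotropy also argues against hidden clusters. Length is the straightforward explanation, so you have no reason to move the tag or add a trailing epitope.

Finish with the ordinary checks.

1. Repeat the transfection with both fusions, untagged GFP and a Y15 control carrying a central proline. The proline disrupts the β-strand and shows whether the signal depends on that structure. Leave one dish untransfected.

2. Image every dish with identical settings, and keep comparing cells of similar brightness, since borderline tags can assemble only at high expression.

3. Subtract the untransfected background from each polarization channel. Compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with I∥ and I⊥ as the parallel and perpendicular intensities and G as your detector correction. Expect Y15 to cut r by around half and the short version to stay near the controls.

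4. Score puncta in those same cells. Mostly nuclear granules are normal for this fusion, and you need a nuclear export signal only if later work requires them in the cytosol.

5. Spin down lysates and compare GFP in the pellet and supernatant. A large share of the Y15 fusion should sediment, while the short fusion and controls should remain mostly soluble.

6. If these checks agree, record that the eleven-residue peptide does not detectably assemble under your conditions, and continue with your existing Y15 plasmid.

When planning what comes next, remember that these granules are solid-like. They suit stable clustering, but they will not serve as a reversible reporter or a model of liquid condensates.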